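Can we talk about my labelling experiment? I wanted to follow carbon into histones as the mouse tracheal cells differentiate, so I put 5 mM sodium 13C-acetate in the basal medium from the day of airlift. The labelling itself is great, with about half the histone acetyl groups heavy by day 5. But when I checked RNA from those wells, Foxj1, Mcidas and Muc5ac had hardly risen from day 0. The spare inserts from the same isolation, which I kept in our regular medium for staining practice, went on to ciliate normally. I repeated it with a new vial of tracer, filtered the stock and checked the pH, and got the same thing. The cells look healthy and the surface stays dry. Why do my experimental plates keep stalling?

The likeliest cause is the acetate itself. At 5 mM it is a treatment as well as a tracer, well above the roughly 0.1 to 0.5 mM in mouse plasma, and it can block mouse airway differentiation even with the pH adjusted. These cells need fatty acid oxidation to mature, and extra acetyl-CoA may suppress it, directly or through malonyl-CoA inhibiting CPT1. That mechanism is unproven, and the block may not occur in every culture system, so confirm it in yours. Your spare inserts clear the isolation, and the repeat makes a bad vial unlikely.

I would split the next isolation across these conditions, on one plate with one batch of medium:

1. Use regular medium as the control. If this stalls too, look at how the experimental plates are handled.
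2. Add 5 mM unlabelled sodium acetate. A stall here implicates acetate rather than the tracer preparation.
3. Add 5 mM NaCl to control for sodium and osmolarity.
4. Add tracer at 0.1, 0.5, 1 and 5 mM to look for a dose that labels without blocking differentiation.

Check the same transcripts at day 5 and cilia around day 14, before spending more on measuring labelling.

For tracing, I would let cells differentiate normally, then pulse with 0.5 mM tracer for 2 to 4 hours at each stage. Histone acetyl groups turn over quickly, so that should suffice. Alternatively, replace the glucose with uniformly labelled glucose at the same concentration.

Your existing labelling describes stalled cells, but keep those samples. If washing out acetate restores differentiation, you may have a finding worth following.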